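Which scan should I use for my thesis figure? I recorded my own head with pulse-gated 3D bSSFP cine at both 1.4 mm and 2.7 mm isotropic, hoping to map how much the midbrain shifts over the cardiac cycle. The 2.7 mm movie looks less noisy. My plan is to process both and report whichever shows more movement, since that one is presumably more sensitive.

Picking the larger value could mean presenting an artefact as sensitivity. With phase-based optical flow, displacement can come out too high once voxels pass roughly 1.8 mm, so use the 1.4 mm scan.

This estimator takes a ratio of temporal phase change to spatial phase gradient, both derived from image brightness. Nothing guarantees that blur makes the ratio smaller. Around the midbrain, large voxels also take in cerebrospinal fluid, whose varying signal may look like a moving edge. In addition, any error expressed in voxels is nearly twice as large in millimetres on your coarser grid. These are plausible explanations for a thinly documented effect, and they do not justify rescaling your numbers.

You can test it yourself by repeating both acquisitions. Pad all four to the same matrix and use a 6 mm Gaussian σ, which is about 4.3 fine voxels or 2.2 coarse ones. Inflation can survive this matching, so suspect bias if the coarse excess outstrips the variation between repeats. Label your figure as apparent displacement.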